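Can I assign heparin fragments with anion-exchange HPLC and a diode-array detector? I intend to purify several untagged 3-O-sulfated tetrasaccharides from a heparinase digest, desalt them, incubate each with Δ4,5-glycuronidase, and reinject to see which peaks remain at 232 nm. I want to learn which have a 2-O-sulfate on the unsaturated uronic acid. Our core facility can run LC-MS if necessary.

The customary reading is that a remaining peak is 2-O-sulfated, since that sulfate blocks glycuronidase, but the enzyme can also fail without it. That happens frequently with 3-O-sulfated tetrasaccharides in sulfanilic-tagged digests of bovine mucosal heparin. It is unproven whether purified, untagged fragments escape the problem, so begin with Δ4,5 2-O-sulfatase.

Borrow the conditions used for tagged digests. Dilute 100 µL of sample three- to fivefold in 5 mM sodium phosphate at pH 7.0, add 20 milliunits of sulfatase, and allow 24 hours at room temperature. Include a known substrate, such as ΔIs-IIsglu, to verify that the reaction works in your setup. Send treated and untreated portions to the core, and look for the parent giving way to a product 80 Da lighter.

Your detector offers weaker supporting evidence, because a terminal 2-O-sulfate moves the maximum near 232 nm about 2 nm lower in untagged material.

Assign a 2-O-sulfate to fractions that lose 80 Da, a free 2-OH to those glycuronidase cleaves, and a probable free 2-OH to those that neither active enzyme changes.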